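D-serine is not an inert control at high doses in yeast chronological aging. In budding yeast left in spent synthetic complete medium, it does nothing for lifespan at 5 mM but extends it at 10–30 mM. The gain is about the same across that range and smaller than that from glucose restriction. Using D-serine as your only baseline at these doses therefore understates the benefit of L-serine. Use untreated cultures as the baseline, and choose 5 mM when you need an effect specific to L-serine.

Expect L-serine to work at 5 mM, to beat D-serine at matched doses, and to roughly match or slightly exceed glucose restriction at 30 mM.

Why D-serine works is unknown. It cannot replace L-serine as a nutrient, and at 10 mM it leaves medium pH unchanged, whereas L-serine partly prevents acidification. Failed growth rescue and unchanged pH therefore do not prove that a control is inactive. D-serine might share a mechanism with high-dose L-serine, or it might act separately.

Dose also matters for pathway mutants. A deletion that blocks the benefit of 5 mM L-serine can leave strong extension at 30 mM, so testing only a high dose can hide the dependence. Start at 5 mM before going higher. Compare each mutant with its own untreated cultures, since some already live longer, and include cultures restricted to 0.5% glucose to see whether its lifespan can still be extended.

The D-serine pattern holds for the auxotrophic Saccharomyces cerevisiae strain BY4741 in synthetic complete medium with 2% glucose, where 5 mM D-serine remains a valid negative control.

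Before relying on D-serine in another strain or medium, or on another D-amino acid, age triplicate cultures in one batch with no supplement, each isomer at your working dose, and equimolar sorbitol. The D-isomer is usable as a negative control if it matches untreated cultures; otherwise, suspect osmolarity if sorbitol has the same effect, and the D-isomer's own activity if it does not.

By default, add each isomer at 5 mM at inoculation and age the cultures in triplicate alongside untreated ones, adding matched 10, 20 and 30 mM doses for a dose response. Compare mean lifespans with confidence intervals. Report L minus untreated as the total benefit, D minus untreated as the control's own effect, and L minus D as the stereospecific advantage.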